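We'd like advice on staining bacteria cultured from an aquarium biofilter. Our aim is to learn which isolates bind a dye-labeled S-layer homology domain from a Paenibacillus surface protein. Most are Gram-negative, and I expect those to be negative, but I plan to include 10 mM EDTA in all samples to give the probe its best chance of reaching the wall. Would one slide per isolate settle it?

Make two slides per isolate, because EDTA may take away the very signal you hope to reveal. With the equivalent domain from the endolysin LysBT1, Gram-negative E. coli BL21(DE3) labels without any permeabilizer and goes dark in 10 mM EDTA. So does Gram-positive Geobacillus stearothermophilus. That doesn't establish the same loss for your protein, but it is good reason to look.

Wash exponentially growing cells and divide them between 50 mM Tris-HCl, pH 7.4, and the same buffer with 10 mM EDTA. Include all your expected negatives. Try 0.16 µM probe for an hour at 37°C, wash twice, and keep the camera exposure constant. Run the source Paenibacillus and the tag alone as controls.

Record whether each isolate labels untreated, treated, both ways or neither way. Only the last, with a working positive control, justifies reporting no detectable binding. Before calling a surprise positive specific, check that a binding-site mutant unable to label the source strain also leaves it dark.

Put the untreated slides into your very first run.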